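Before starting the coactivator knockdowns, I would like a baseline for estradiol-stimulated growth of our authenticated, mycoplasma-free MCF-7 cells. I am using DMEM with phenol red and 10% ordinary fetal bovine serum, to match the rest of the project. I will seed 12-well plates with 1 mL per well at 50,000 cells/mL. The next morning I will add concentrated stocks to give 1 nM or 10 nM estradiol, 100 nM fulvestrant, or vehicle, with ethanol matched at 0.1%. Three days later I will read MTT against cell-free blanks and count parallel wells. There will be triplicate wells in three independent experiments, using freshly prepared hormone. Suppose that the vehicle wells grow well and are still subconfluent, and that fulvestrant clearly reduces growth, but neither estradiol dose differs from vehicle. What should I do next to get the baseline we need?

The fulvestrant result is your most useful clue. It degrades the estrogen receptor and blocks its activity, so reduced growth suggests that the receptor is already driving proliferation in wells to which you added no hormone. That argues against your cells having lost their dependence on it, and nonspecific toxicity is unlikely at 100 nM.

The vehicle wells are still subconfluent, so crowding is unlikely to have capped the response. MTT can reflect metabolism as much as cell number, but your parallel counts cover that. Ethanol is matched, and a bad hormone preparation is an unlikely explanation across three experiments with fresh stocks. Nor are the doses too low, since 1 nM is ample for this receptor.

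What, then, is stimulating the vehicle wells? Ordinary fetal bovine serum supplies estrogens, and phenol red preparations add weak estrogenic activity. These could explain the fulvestrant effect, but they do not establish that the cells have no response left to give. Experiments suggest that MCF-7 cells can respond to estradiol in ordinary medium, provided it is not left on them. The cells condition it with something, still unidentified, that suppresses the response even before confluence. This finding has a narrow evidence base, and it fits your protocol, in which the seeding medium is never removed.

So before giving up the project's medium, I would lower the seeding density to 10,000 cells/mL and exchange the medium completely when treatment starts and on each following day. Make up 1 nM estradiol or vehicle in warm medium at 0.1% ethanol, aspirate a few wells at a time, and give each 1 mL. Topping up or re-dosing would leave the conditioned medium in place.

Because the gain varies among sublines, pilot daily exchange against unchanged medium at both 10,000 and 50,000 cells/mL, comparing each with its own vehicle by MTT and counts. I expect the sparse, daily-fed wells to separate best, and if they do, they are your baseline.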